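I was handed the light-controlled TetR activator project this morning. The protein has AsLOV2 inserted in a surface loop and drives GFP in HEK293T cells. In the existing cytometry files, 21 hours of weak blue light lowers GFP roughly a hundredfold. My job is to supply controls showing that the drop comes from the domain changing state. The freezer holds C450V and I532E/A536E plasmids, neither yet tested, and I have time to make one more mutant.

I should make Q513L, in full-length phototropin numbering, and use it as my leading dark-state candidate. It disrupts the glutamine that carries flavin changes to the Jα helix.

The freezer plasmids are tempting, but after overnight light either could still switch about twentyfold in the parent's direction, with lower dark activity too. C450V blocks the adduct, yet flavin photoreduction might keep it signaling, though that explanation is unproven. I532E/A536E loosens the helix without fully imitating light. I won't spend my cloning slot on C450A, which blocks the same step as C450V.

First, I will transfect all three mutants, the parent and the activator without AsLOV2. Each gets replicate lit and dark wells, at our real intensity for the entire 21 hours. Untransfected cells will supply the background.

Second, I will keep the cytometer range wide enough for the parent's whole response, since the two older mutants may span tenfold or more.

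Third, I will calculate (dark − background)/(light − background) for every construct.

Fourth, I will accept a dark control only when that value is close to one and its absolute GFP resembles the parent's in darkness. A broken activator would give a flat response as well. If a mutant reacts while the activator without AsLOV2 does not, I will suspect residual switching ahead of phototoxicity.

If I later need lit-state measurements minutes after illumination, I can pre-illuminate V416L, which takes over an hour to recover, once I have confirmed that it reaches lit-state output in cells.

A binding assay cannot replace this validation, because a small affinity change can accompany an enormous expression change. The case for Q513L also rests on just one construct, and other groups' results are mixed. I will call it locked only after my own GFP readings support that.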